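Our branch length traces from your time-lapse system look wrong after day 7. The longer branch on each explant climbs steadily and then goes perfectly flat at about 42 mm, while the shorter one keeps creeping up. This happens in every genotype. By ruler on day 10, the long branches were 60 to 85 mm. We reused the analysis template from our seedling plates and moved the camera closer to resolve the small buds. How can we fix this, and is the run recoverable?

The long branches have most likely grown out of the measured area, since a flat 42 mm in every genotype is a measurement ceiling. The run is recoverable if their tips are still in the raw images, so open a day 10 frame and overlay the analysis region.

If the tips are visible but outside that region, the seedling template is clipping them. Enlarge the regions in a copy of the template and reanalyse the whole run. If they are already inside, look for a maximum length or search distance setting and raise it to about 120 mm.

If the tips leave the image, the camera was too close and that growth wasn't recorded. You can still use each trace until it nears the edge, including activation times and early growth rates, plus your day 10 ruler values. Treat the plateau as missing data, because it makes the short branch falsely appear to catch up.

Either way, check the scale against something of known size in the images, as the template may retain the calibration from before the camera moved. Then compare the corrected lengths with your ruler measurements.

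For the next run, frame at least 100 mm of growth, with a ruler in the plane of the branches. If small buds become unclear, use full resolution or a second camera.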